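Read quickly, a steep fall in a hydroponic tank's manganese suggests hungry plants. Tissue analysis can tell another story, with much of the missing metal in neither leaves nor roots. It may have precipitated or been oxidised by microbes, but the subtraction books it all as uptake.

A mitochondrial extract invites a similar mistake. Protein that pellets after mild detergent treatment gets labelled aggregated, yet sonication before spinning can release much of a membrane protein. Loose assemblies or unextracted membranes possibly sediment with the resistant aggregates.

In both cases, several routes lead out of the liquid, and one receives all the credit.

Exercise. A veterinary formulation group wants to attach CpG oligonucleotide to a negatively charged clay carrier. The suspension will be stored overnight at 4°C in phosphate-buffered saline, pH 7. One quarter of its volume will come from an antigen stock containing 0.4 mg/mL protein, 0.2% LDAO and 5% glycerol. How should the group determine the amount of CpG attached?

Solution. The convenient measure is loss from the supernatant. The clay then corresponds to the plants, and its pellet, like the mitochondrial one, may collect material for unrelated reasons. Attachment would be overstated, and a poor carrier might be adopted.

Fourfold dilution leaves 0.05% LDAO. That much detergent can remove free CpG, apparently by precipitation, even at pH 7 in physiological salt without visible solids. It is the first explanation to consider for partial depletion with negatively charged aluminum adjuvants. Results differ among laboratories, and clay formulations need their own check.

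Prepare clay-free CpG with 0, 0.05% and 0.2% LDAO. Store and centrifuge as for the suspension, then read A260 against matched blanks. Calculate recovery relative to the detergent-free tube, because omitting the carrier alone doesn't prevent loss. If needed, reduce LDAO while keeping the antigen soluble. Retest with antigen, since losses can then persist at 0.001–0.004%. Use depletion to quantify attachment only where clay-free recovery is complete.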